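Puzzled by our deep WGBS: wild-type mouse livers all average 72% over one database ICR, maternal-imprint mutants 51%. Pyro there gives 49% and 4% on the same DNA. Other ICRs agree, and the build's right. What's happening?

The database interval is probably wider than the true differentially methylated region, so your WGBS average includes flanking DNA methylated on both alleles. The pyro values are just what a maternal ICR should give.

The numbers fit nicely. Pyro falls by 45 points and WGBS by 21, suggesting that about 47% of your CpG calls come from the imprinted core. If the remainder is about 92% methylated, ordinary for liver, you get 72% in wild type and 51% in mutants. Intervals defined in gametes can do this, because oocyte methylation often extends well beyond the part that stays differential after implantation.

Plot methylation per CpG across the interval for both genotypes and mark the pyro positions. I'd expect a block going from about 50% to near zero, with high methylation in both groups beside it. Wild-type reads within that block should be mostly either fully methylated or unmethylated.

Then recalculate over the core, taking boundaries from published somatic allele-specific data or your wild-type reads, so that you aren't choosing them by the mutant effect. Report both sets of coordinates.

If WGBS still reads high at the exact pyro CpGs, look for excess depth and low mapping quality, which would suggest reads from a methylated repeat or related copy. Keep only uniquely mapped pairs and recalculate.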